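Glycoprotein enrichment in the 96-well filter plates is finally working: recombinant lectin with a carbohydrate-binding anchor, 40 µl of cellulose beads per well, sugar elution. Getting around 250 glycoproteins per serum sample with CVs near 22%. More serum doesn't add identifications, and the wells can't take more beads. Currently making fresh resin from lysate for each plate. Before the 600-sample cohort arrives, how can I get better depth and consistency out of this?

Make one resin lot for the whole cohort, since fresh preparations probably add variation. Use purified lectin at a fixed, saturating load, prepare 35 ml, and confirm that it stores well at 4 °C with azide. Otherwise, freeze single-use lectin aliquots.

The plateau suggests that abundant glycoproteins are filling the lectin or dominating the MS. Before making the lot, run a serum titration and measure eluted protein. If that plateaus too, use less serum or fit more lectin into each well, with more porous cellulose or by amine coupling to NHS-activated agarose. Anchored lectin may saturate the beads at a low density, so coupling can give more capacity despite blocking some sites. That depends on the beads, so compare 40 µl of each with excess serum. If eluted protein keeps rising, try DIA or a longer gradient. Depleting IgG and other abundant proteins should help either way.

Randomise samples across plates, with three or four pooled serum controls on each. Compare their CVs with repeat injections to separate preparation from instrument variation, then lock the method.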